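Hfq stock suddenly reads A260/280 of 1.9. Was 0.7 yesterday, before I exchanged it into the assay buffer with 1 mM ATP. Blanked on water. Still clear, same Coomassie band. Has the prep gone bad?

Your prep is almost certainly fine, and you're seeing the ATP. At 1 mM it has an A260 of about 15, which swamps Hfq's weak absorbance, and a water blank subtracts none of it. Read the assay buffer alone against water to confirm.

Blanking on that buffer helps in principle, but small ATP mismatches will still make the reading unreliable. Get the concentration by Bradford or from your Coomassie gel, using any pre-exchange stock as the standard. Next time, measure the protein in ATP-free buffer and add the ATP when you set up the reactions.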